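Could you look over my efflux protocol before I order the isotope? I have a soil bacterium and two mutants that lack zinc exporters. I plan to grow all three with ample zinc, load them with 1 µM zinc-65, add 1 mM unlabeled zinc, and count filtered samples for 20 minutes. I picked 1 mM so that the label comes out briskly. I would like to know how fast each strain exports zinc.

Your chase is also a zinc dose, so first measure each strain's half-inhibitory concentration for growth (IC50). Exporter deletions can lower it over a hundredfold. Near that concentration, incoming zinc may inhibit cells and dilute their tracer, so a tenfold stronger chase can cut measured efflux by roughly a third to a half.

Start around a tenth of each IC50, keeping a large excess over tracer. Evidence for this is limited, so try several doses, measuring total cellular zinc by ICP-MS before and after. If label loss slows while total zinc soars, use a lower dose.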